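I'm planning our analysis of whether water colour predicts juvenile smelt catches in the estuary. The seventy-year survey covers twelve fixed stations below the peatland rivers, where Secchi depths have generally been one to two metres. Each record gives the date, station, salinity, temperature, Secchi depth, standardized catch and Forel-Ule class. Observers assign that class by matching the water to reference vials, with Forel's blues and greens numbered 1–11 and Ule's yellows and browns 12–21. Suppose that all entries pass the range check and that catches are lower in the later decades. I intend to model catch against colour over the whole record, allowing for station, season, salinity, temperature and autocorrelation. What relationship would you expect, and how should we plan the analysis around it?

My first expectation is lower catches in browner water, since peat staining reduces light for plankton production and visual feeding. But murky water can also shelter young smelt, so biology does not give me a secure sign. River flow could move both colour and fish, though salinity and season should absorb much of that. Fixed stations and standardized catches make shifting locations or effort less worrying.

What should the colour values actually look like? Below peatland rivers, with only one to two metres of visibility, I would expect mostly yellows and browns, above class 11. Crowding near 21 could weaken a relationship, but would hardly manufacture one.

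The join between the scales bothers me more. Forel's vials and Ule's cover different colours, and nothing tells me that observers carried both for all seventy years. Someone holding only Forel's set would match brown water to the nearest available vial, probably 10 or 11. Every such entry would pass the range check. If the full set arrived later, unchanged water would appear to turn brown, and the lower catches of later decades would produce a convincing negative slope. Allowing for autocorrelation would not repair that.

I don't know that this happened, but it would leave a recognisable trace. Early values would pile up at or just below 11, and higher classes would appear abruptly across stations without a matching change in Secchi depth. Real browning should cross that boundary freely and generally come with declining transparency.

So before fitting, I'll plot class frequencies by year and station beside Secchi depth, checking any break against the equipment records. If brown classes occur throughout, I'll use the whole record. If there is an early ceiling, I'll restrict the colour model to years with the full scale, because the missing distinctions cannot be recovered. Either way, I'll treat colour as ordered and include a smooth year term, so that two unrelated trends cannot supply the association.

I expect a negative pooled relationship, but have little confidence that it will survive as an effect of colour.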